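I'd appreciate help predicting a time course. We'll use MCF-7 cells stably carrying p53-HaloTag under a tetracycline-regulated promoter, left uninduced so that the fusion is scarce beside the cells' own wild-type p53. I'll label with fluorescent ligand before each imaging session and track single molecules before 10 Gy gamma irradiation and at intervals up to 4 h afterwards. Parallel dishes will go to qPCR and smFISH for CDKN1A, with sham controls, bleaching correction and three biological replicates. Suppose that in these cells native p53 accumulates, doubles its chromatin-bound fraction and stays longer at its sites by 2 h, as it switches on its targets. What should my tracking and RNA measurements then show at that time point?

Let's draw two pools in the nucleus: plentiful native p53 and a little tagged p53. The RNA measurements report what the whole pool does, while tracking reports only the fusion.

We should ask whether the tag could weaken transcriptional activation. It might somewhat, but the native protein is doing nearly all that work. To suppress CDKN1A induction, a scarce fusion would have to disable a large share of the native tetramers, which is implausible at this ratio.

Could the fusion instead miss the damage response? It would need to lose its regulation or its DNA binding almost entirely to give a flat time course. A C-terminal HaloTag leaves the DNA-binding core and tetramerisation domain intact, and lies far in sequence from the N-terminal region where damage signalling relieves MDM2 control. Stabilisation acts mainly on the protein, so the artificial promoter does not prevent it. The fusion can also join native p53 in mixed tetramers and move with it. A modest difference in magnitude is credible, but failure to respond is unlikely. Labelling before each session also means that we include newly accumulated protein.

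At 2 h, then, we should see more tagged p53, a chromatin-bound fraction roughly twice its baseline, and longer bleaching-corrected residence times, especially among the long-lived binding events. Because both abundance and bound fraction rise, the number of bound molecules should more than double. CDKN1A mRNA should be clearly raised by qPCR, probably severalfold as a rough estimate, and smFISH should show more active transcription sites and more transcripts per cell, with variation between cells. Mature mRNA may keep rising after 2 h because it lags transcription, while the shams should stay near baseline.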